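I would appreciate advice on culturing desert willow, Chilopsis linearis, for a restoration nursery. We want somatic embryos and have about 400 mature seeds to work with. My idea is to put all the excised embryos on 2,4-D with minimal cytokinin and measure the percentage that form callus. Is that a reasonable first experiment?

Split a small batch first. Although 2,4-D serves many species, it gives only brown, dying callus from mature embryos of one family of Catalpa bungei, a relative. There, MS with 1.5 mg/L benzyladenine and 0.2 mg/L naphthaleneacetic acid gives green callus about half the time, and passage through DKW and back to MS yields embryogenic tissue. Your plant may differ, so run your medium beside that route, trying 1.0, 1.5 and 2.0 mg/L benzyladenine, probably best under lights. Score colors separately, and spend the remaining seed on whichever treatment produces embryos.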